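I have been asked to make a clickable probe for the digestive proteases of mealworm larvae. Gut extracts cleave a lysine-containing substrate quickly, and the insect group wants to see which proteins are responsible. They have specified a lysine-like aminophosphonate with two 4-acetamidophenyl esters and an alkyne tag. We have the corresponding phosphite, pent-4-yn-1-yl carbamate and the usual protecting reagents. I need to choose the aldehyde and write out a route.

How I mask the side-chain nitrogen matters most. Mono-Boc aminopentanal cyclises, but adding a second Boc would still leave me with 5% or less in the condensation, possibly because the Lewis acid removes one. Phthalimide needs hydrazine, which can cleave the esters. I will use 5-azidopentanal, which can give roughly 60–70%, although precedent is sparse and I must pilot my phosphite.

I will heat 5-bromopentan-1-ol with aqueous sodium azide at 80 °C for 18 hours, extract into ether and wash out inorganic azide before it meets dichloromethane, acid or copper. Small azides can explode, so I will keep batches small, use a shield and never distil. Dess-Martin periodinane in dichloromethane, from 0 °C to room temperature over 4 hours, gives the aldehyde.

This phosphite calls for boron trifluoride etherate in acetonitrile, so I will condense the three components that way for 16 hours at room temperature. Polymer-supported triphenylphosphine in THF, with water for hydrolysis, releases the amine over about 72 hours. After filtering, I will check by NMR and mass spectrometry that the alkyne and both esters remain.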